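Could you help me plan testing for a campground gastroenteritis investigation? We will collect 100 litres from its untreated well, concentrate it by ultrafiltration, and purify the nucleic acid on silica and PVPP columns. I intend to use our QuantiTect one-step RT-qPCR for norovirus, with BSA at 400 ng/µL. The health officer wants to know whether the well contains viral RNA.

A rushed negative could clear a well whose virus your mix simply missed. BSA alone gains roughly a cycle at best, while T4 gene 32 protein gains several for norovirus in at least one similarly purified concentrate of untreated water. Plan on adding it at 25 ng/µL to samples and standards. Its performance depends on the lab, so first spike some well extract with norovirus RNA and run triplicates with and without it. Use it for the investigation only if it restores the spike's detection or lowers Ct by more than your replicates differ.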